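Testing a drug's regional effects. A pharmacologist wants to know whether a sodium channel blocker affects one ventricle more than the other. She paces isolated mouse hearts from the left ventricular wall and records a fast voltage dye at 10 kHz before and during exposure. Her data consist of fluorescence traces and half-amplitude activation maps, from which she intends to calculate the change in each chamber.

Using each heart as its own control does not guarantee that timing errors cancel. Over the thin right ventricle, fluorescence often rises sharply and then creeps to its peak, probably because the septum beneath activates at a different time. The extra height postpones the halfway crossing by roughly 2 ms. A drug that alters the activation sequence may alter this bias too.

Begin by sorting lightly filtered upstrokes by shape and mapping the shapes in both conditions. Next, differentiate all traces with the shortest Savitzky–Golay window that yields a stable maximum. Take that maximum as activation, verifying that it belongs to the first, sharp phase. Calculate each chamber's drug response under both definitions and present them together.

Expect retiming to remove only about half the bias. Where upstrokes have two phases, an extra right ventricular lag of 1–2 ms may therefore be wholly optical. The evidence for these magnitudes is limited, so check a chamber-selective effect by timing the steepest downstroke of unipolar electrograms before accepting it.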